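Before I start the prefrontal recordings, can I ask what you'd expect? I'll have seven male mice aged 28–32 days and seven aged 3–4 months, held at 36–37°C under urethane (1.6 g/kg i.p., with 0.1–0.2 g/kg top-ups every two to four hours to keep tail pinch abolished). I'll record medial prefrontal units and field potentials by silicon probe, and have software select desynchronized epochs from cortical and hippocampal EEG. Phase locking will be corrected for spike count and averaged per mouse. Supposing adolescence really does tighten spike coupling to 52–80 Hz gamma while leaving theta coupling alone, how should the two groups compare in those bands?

The first thing I'd weigh is whether urethane does different things at the two ages. It affects both inhibitory and excitatory receptors, and the same dose per kilogram need not give the same depth. However, you are titrating both groups to the same reflex endpoint and comparing only desynchronized epochs, which removes much of the variation in brain state. Urethane also acts for hours, so small top-ups should produce modest drift. To create or erase your effect, a residual difference would have to shift gamma locking substantially within matched states while sparing theta. That is possible but unlikely, and you can check by comparing cumulative dose, theta frequency and time spent desynchronized.

The probe raises a smaller concern, because a unit's own spike can leak into the local field and inflate apparent gamma locking. This is worse above about 100 Hz, and it would need to differ appreciably by age to mislead you. Taking phase from a neighbouring site that does not carry the unit largely avoids it. Your temperature control and spike-count correction already deal with greater cooling in small mice and unequal firing rates.

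If coupling tightens over adolescence as you suppose, I'd expect the 3–4-month-old mice to show stronger spike locking at 52–80 Hz than the 28–32-day-old mice, with similar theta locking in both groups. Absolute values may differ from those in awake animals, but your design should preserve that band-specific age difference, and I would go ahead as planned.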